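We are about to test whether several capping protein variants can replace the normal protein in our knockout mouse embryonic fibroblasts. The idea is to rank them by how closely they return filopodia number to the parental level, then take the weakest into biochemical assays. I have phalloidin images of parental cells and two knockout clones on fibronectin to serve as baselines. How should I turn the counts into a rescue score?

Filopodia counts reflect the substrate as well as the genotype. On fibronectin, knockout fibroblasts may gain stress fibers and focal adhesions while showing no excess of filopodia. An inactive variant could then look like a complete rescue.

Establish a usable baseline first. Plate the parent and both clones sparsely on uncoated glass, poly-L-lysine and fibronectin, keeping serum and timing alike. Fix carefully, count from projected stacks, and find the knockout minus parental gap on each. Expect the clearest gap where attachment is weak, although its size is uncertain and you must measure it. Confirm by live imaging that you are counting growing protrusions.

Choose a surface where both clones clearly exceed the parent, and calculate:

Rescue = (K − V) / (K − P)

Here K, V and P are mean filopodia counts for empty-vector knockout, variant-expressing knockout and parental cells, all on that surface. Zero means no rescue and one means full rescue. Include normal protein as a positive control, at comparable expression. If K is close to P, the score is meaningless. Report the substrate with your ranking.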